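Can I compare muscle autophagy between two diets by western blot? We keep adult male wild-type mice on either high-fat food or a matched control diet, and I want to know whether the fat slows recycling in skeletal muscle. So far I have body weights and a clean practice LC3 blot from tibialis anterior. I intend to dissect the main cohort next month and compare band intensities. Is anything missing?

Every mouse in your plan will still be degrading LC3-II when you dissect it. Reduced production lowers that band and reduced degradation raises it, so very different turnover rates can look identical. Measure flux by restricting clearance with colchicine and seeing how much piles up.

Start with spare control-diet mice, with food available. Give 0.4 mg/kg colchicine or vehicle intraperitoneally, repeat at 24 hours, and take the tibialis anterior at 48 hours. This check matters most. Fed mice usually accumulate LC3-II, which lets you compare diets or genotypes without fasting, but some laboratories get no increase and nobody has established why. If you get none, leave the dose alone, as 0.6 mg/kg can be fatal.

Next, use the scatter in that pilot to choose your sample size. Five animals per arm will only catch a big effect. Split each diet into vehicle and colchicine arms on the same schedule, and ask your veterinarian about tolerability in obese animals.

Add matching arms fasted during treatment only if the pilot was flat or you care about induced autophagy. Fasting drives formation while the drug holds back removal. It needs explicit approval, because two days without food can take off about a fifth of body weight and reach humane endpoints. Leave water available, pilot the shortest fast under close observation, and verify accumulation at that duration. The combination has been used in males of four to five months, and frailer mice may not cope.

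Run both diets on the same blot, load generously (100 µg per lane has worked), and normalize to a loading control. For each condition, flux equals mean LC3-II with colchicine minus mean LC3-II with vehicle. Test the diet-by-colchicine interaction separately in fed and fasted animals.

Flat fed controls leave basal flux unresolved, and a fasted difference speaks only to induced flux. Back up any difference with vesicle counts by electron microscopy and LC3 mRNA measurements. Avoid leaning on p62 alone, since fasting can raise it in muscle.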